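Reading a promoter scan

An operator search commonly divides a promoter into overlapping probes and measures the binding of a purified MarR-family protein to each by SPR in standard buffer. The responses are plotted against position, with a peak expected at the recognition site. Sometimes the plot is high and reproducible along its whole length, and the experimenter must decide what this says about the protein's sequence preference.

Such a plateau can arise when cysteines oxidize, probably because disulfides tie dimers into multimers whose mass obscures selective binding. One cysteine per subunit suffices. The plot alone therefore cannot show that sequence preference is absent.

For any cysteine-containing regulator, run and dilute in fresh 1 mM DTT from the beginning. Given an existing plateau, pre-reduce the protein and rescan with DTT as the only change, ahead of dilution, salt or competitor. The frequency of this problem is unknown, but the emergence of isolated peaks points to it in your sample.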